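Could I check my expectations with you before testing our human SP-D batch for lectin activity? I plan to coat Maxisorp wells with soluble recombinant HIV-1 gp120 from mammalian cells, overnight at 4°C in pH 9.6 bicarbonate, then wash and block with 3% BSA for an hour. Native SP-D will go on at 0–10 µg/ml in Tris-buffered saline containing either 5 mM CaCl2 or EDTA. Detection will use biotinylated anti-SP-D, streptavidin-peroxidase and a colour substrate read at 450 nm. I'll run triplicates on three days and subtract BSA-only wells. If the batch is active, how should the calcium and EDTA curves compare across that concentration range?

Coating ELISAs were developed for proteins that stick to polystyrene while keeping enough of their binding sites exposed. A lectin version also requires the coated protein to carry suitable sugars. Mammalian gp120 meets both conditions: about half its mass is glycan, including many high-mannose chains that SP-D recognises, and these survive overnight coating at pH 9.6. Tris-buffered saline also keeps calcium in solution, avoiding the precipitation that phosphate would cause.

One concern is that monomeric gp120 on plastic may expose sites hidden in the envelope trimer on a membrane. That could matter for claims about virion binding or neutralisation. To mislead a batch test, however, it would have to produce substantial calcium-dependent binding by SP-D with inactive lectin domains. This is unlikely, since extra exposed glycans still need a working lectin to bind them, and nonspecific sticking should largely persist in EDTA.

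Background is the other consideration. SP-D can adhere to plastic or bind glycoprotein contaminants in BSA. This would have to approach the gp120 signal to obscure the result, whereas albumin itself is not glycosylated and a densely glycosylated coat should dominate. Subtracting BSA-only wells matched for SP-D concentration and buffer accounts for most of it.

An active batch should therefore give a calcium curve that rises with concentration and probably bends towards a plateau in the low µg/ml range, although the exact position depends on coating density and oligomeric state. The EDTA curve should stay near baseline, perhaps creeping up at 10 µg/ml, with both curves meeting at zero. Calcium should remain in the washes and detection buffers for the calcium wells so that bound SP-D stays attached. A clear separation supports lectin activity, and competition with maltose in calcium would confirm that the binding is sugar-specific.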